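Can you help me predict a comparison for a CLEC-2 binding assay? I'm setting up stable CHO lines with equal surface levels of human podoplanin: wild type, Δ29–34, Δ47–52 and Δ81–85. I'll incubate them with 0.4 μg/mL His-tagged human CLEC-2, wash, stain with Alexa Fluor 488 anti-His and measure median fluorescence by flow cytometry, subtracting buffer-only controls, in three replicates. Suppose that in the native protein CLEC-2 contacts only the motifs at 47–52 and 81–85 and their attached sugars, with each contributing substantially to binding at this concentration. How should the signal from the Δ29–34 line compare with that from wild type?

The Δ29–34 protein retains both stipulated contact sites, so any change in signal would have to arise indirectly, through the assay or through an effect on those sites.

Ligand supply is the first consideration. For a soluble CLEC-2 of roughly 20 to 30 kDa, 0.4 μg/mL is about 15 to 20 nM, or around 10^12 molecules in an assumed 100 μL. A sample of 10^5 cells with roughly 10^5 to 10^6 podoplanin molecules each offers 10^10 to 10^11 molecules, so even full occupancy of both sites would consume only about 2 to 20% of the ligand. Monovalent binding is weak, in the micromolar range, making actual occupancy lower and saturation unlikely. Dissociation during washing and staining may be considerable, with the retained signal depending on multivalent attachment. However, equal surface density and identical contact sites should give the two lines the same fractional loss.

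The other possibility is that the deletion alters the remaining sites or their sugars, particularly the sialylated O-glycan on Thr52. The missing six residues lie more than a dozen residues upstream of the nearer motif, in an extended, largely disordered mucin-like region with little fold to disrupt. They also lie beyond the signal peptide cleavage site, near residue 22. Their removal changes neither the spacing between the two motifs nor their distance from the membrane. Neighbouring glycans can influence O-glycosylation, but a marked drop would require a large share of molecules to lose a critical sugar despite an unchanged local sequence. That is possible but unlikely, and both lines use the same CHO glycosylation machinery.

The background-subtracted Δ29–34 signal should therefore be about the same as wild type, near 100% within ordinary assay and clone variation. The Δ47–52 and Δ81–85 lines should each show a clear reduction.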